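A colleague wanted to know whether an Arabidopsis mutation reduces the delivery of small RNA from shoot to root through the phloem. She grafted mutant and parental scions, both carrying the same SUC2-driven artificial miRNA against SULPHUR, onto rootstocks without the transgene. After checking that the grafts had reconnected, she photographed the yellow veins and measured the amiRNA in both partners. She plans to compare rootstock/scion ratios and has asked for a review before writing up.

The customary SUC2 reporter has a weakness when its yellow veins are read as a measure of cell-to-cell spread. Its RNA enters sieve elements largely through primary plasmodesmata and is carried to young leaves, which can hide a fault in secondary plasmodesmata. A question about those channels calls for an epidermal ATML1 source and scoring of blade regreening.

Her question, however, concerns shoot-to-root delivery. The phloem route is the very thing she means to measure, so SUC2 is appropriate and she should proceed as planned.

For each graft, she should divide normalised amiRNA abundance in the rootstock by that in the scion, then compare genotypes using independent grafts as replicates. Grafts lacking the transgene in both partners give the assay background. The ratio accounts for a scion that simply contains less amiRNA, and a lower value in the mutant would support reduced long-distance delivery.

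Her conclusion should be worded in terms of that route, since movement defects can be confined to one tissue or interface. She needs no new reporter.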